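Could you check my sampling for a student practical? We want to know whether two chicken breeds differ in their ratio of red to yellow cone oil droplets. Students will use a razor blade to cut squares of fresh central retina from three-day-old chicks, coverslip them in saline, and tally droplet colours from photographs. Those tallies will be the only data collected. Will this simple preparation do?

Yes, it will. Corners matter when you record light responses from chick retina, because they tend to start spreading depression, which can silence the piece. Your students are only tallying droplet colours, and a wave cannot change which droplets are there, so rounding would gain them nothing. Have them sample the same retinal location in both breeds, mount the tissue flat with the photoreceptors upward, and count without knowing the breed. Calculate one red-to-yellow ratio per bird, and keep the razor-cut squares.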